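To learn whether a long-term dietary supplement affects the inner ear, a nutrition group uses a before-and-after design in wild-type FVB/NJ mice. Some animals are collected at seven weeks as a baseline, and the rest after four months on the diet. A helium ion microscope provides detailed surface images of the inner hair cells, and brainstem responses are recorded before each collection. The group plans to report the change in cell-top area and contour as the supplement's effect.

Two things happen between these collections: the mice eat the supplement, and they grow older. For mean apical area, it follows that:

Final minus baseline = diet effect + age effect.

The age effect cannot be assumed to be zero. In this strain, inner hair cell cuticular plates can broaden and develop a small knob by around four months of age, with hearing still good. Untreated animals of the final age share that term, so:

Diet effect = treated final minus untreated final.

A helium ion image, like a scanning electron image, shows the exterior. Sharper detail cannot reveal whether the plate beneath a bulge is intact. These two facts dictate the procedure.

1. Above all, add untreated FVB/NJ mice at each collection age, and image matching cochlear positions at one angle.

2. Let those animals define normal area and knob frequency, recorded separately. A cutoff that flags many older untreated mice is probably measuring age.

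3. Reserve tissue for radial sections and transmission electron microscopy. Uniformly dense matrix supports normal aging, even where it overlaps a supporting cell. A fragmented or laterally displaced plate under a protruding apex indicates pathology.

4. Label other samples for confocal imaging. Expect even actin and spectrin, apart from the former kinocilium site, within a ring of microtubules. Central holes occupied by microtubules suggest remodeling. Validate this in the older untreated mice, because the distinction has been shown only through two months.

5. Compute the affected fraction of examined cells for plates and for bundles, and plot each against brainstem amplitude loss at the matching frequency. Preserved responses do not prove preserved plate shape.

Knowledge of the age change is limited to inner hair cells from a single colony, with its magnitude, cause and precise timing unknown. No borrowed correction can replace the untreated group.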